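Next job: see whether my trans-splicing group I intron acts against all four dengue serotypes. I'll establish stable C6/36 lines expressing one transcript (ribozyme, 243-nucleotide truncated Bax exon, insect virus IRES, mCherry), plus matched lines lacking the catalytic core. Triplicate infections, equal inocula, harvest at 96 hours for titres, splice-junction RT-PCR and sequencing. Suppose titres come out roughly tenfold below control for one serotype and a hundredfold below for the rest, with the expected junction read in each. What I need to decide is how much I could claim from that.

I first wonder whether the long IRES and mCherry tail could misfold the ribozyme or obstruct its guide sequence. It might reduce efficiency, but it would have to abolish activity to undermine the claim, and the correct junctions together with lower titres argue against that. Any partial impairment would make me underestimate the ribozyme.

Then I ask what else separates the active lines from their controls. Both carry the antisense targeting sequence, Bax exon and reporter, and both undergo selection, so those effects should largely cancel. Independently established lines can still differ in expression, growth or permissiveness, and leaky Bax expression might not be identical. A difference of a few fold would not surprise me, but ten to a hundredfold, consistently favouring the active lines, is unlikely if the cells are comparably healthy. I would compare mCherry and cell counts, and check that the deletion controls give no junction product, which would also exclude template switching during RT-PCR.

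What cancels less well is the comparison between serotypes. Each has its own control, which removes differences in titration efficiency, but equal inocula do not produce equal growth curves. By 96 hours, one virus may have reached a plateau in the control while another is still climbing, and a modest inhibition per cycle compounds over different numbers of cycles. That could plausibly account for the gap between tenfold and a hundredfold, although it would not create suppression where there was none.

I could therefore claim that the ribozyme splices the intended site in the tested strain of all four serotypes and reduces infectious yield by roughly one to two logs in C6/36 cells at 96 hours, in a manner dependent on its catalytic core. I would need time courses before calling one serotype intrinsically less susceptible, and a Bax-deficient exon to separate apoptosis from destruction of viral RNA.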